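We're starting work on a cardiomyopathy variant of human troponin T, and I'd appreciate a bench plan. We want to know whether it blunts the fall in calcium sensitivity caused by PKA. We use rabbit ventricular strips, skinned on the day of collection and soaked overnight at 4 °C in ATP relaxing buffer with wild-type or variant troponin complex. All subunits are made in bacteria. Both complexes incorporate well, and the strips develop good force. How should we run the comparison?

Build the plan around dephosphorylating each strip after exchange, just before its baseline. Bacterial troponin starts without phosphate, but kinases retained in fresh muscle probably modify it during the soak, even with no cAMP added. Together with leftover native protein, that can leave over half of the troponin I carrying phosphate. Both groups could then respond weakly to PKA, obscuring any difference. Treating before the soak would allow rephosphorylation.

1. Finish the exchange and mount the strip. Save fresh and exchanged samples for blotting.
2. Clear the ATP with three washes of rigor buffer (25 mM imidazole, 153 mM potassium propionate, 1.5 mM MgCl₂, 10 mM EGTA and 1 mM DTT).
3. Do three further washes with EGTA omitted and 1 mM MnCl₂ included. EGTA would capture the manganese the enzyme requires.
4. Leave the strip for one hour at room temperature in this manganese buffer with 3,000 units/mL lambda phosphatase.
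5. Return it to relaxing solution for three washes of ten minutes each. Set sarcomere length and obtain the force–pCa curve without delay.
6. Apply PKA and repeat the curve. Carry companion strips through the same timing without PKA.
7. Run Phos-tag Westerns of every stage, with rabbit and human standards because bands from different species may overlap. From the band intensities, mol Pi/mol equals (1P + 2 × 2P)/(0P + 1P + 2P). Your baseline target is below 0.1.
8. Calculate each strip's own pCa50 shift, then compare variant with wild type.

The support for this is modest and comes from rat muscle. To test it in rabbit, measure the exchanged fraction f independently. Untreated exchanged strips exceeding (1 − f) times the fresh level suggest overnight kinase activity.

The phosphatase also acts on myosin-binding protein C, troponin T and the regulatory light chain, so your PKA response may reflect several proteins.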